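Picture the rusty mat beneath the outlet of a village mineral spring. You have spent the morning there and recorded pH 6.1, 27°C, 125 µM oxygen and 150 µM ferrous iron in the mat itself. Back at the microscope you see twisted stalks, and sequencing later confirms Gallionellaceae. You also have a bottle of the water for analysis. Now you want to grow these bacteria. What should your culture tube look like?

Ask where the cells will end up. Soft agarose holds them in a band with far less oxygen and iron than this spring offers. In liquid, their own rust drags them onto the FeS, where oxygen is almost gone. So pour plain agarose first, set the FeS slantwise on one side, and leave a clear shelf for them to land on. Add liquid with the spring's major ions. Keep air overhead, because oxygen declines on the way down. Then measure oxygen and ferrous iron at the shelf in sterile tubes, and vary plug size or liquid depth to approach your field readings.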